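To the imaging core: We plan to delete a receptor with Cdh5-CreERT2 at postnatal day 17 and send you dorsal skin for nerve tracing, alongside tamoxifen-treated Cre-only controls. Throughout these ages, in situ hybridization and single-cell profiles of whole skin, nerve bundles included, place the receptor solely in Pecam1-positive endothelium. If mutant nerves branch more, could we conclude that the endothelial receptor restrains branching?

Reply: You would be naming a cell type from one driver, and supposedly exclusive markers often reach populations that nobody originally examined. Primers sold on their specificity for one diatom genus, for example, amplify another in Arctic water and inflate species counts. In skin, Cdh5-CreERT2 also recombines the perineurial cells sheathing nerves, and losing a receptor there can change branching. Ordinarily, you would need a driver that separates sheath from vessel.

For that confusion to arise, however, the additional cells must have something to lose. Your receptor is expressed only in endothelium, so cutting its gene out of perineurium removes no receptor. Increased branching would therefore support your conclusion, although it wouldn't show how directly the endothelium acts. Send both groups as planned, and we will trace them as usual.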